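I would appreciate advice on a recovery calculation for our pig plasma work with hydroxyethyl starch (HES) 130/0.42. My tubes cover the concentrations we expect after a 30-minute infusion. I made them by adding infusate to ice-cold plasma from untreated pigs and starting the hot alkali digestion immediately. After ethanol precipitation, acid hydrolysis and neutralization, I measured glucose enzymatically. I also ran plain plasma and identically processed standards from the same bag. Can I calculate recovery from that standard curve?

Yes, that curve is appropriate for these tubes.

Infusate calibration becomes misleading when HES has circulated. Cleavage and clearance leave more highly substituted material, largely by the end of a half-hour infusion, and the enzymatic assay reads low because it sees only unsubstituted glucose. Your starch went into ice-cold plasma and straight into digestion. It had no meaningful opportunity to degrade, so samples and standards yield the same amount of detectable glucose per gram.

1. Fit the enzymatic signal against HES concentration for the processed standards, and confirm that your samples fall within the linear range.
2. Convert each sample's signal to concentration, allowing for any dilution.
3. Subtract the apparent concentration in plain plasma.
4. Calculate percent recovery as 100 × net measured concentration / added concentration.
5. Report the mean and the spread of replicates at each level.

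You need neither a second assay nor a substitution correction for this calculation. If recovery is poor, look for ordinary handling causes, such as pipetting error, lost pellet material or incomplete hydrolysis.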